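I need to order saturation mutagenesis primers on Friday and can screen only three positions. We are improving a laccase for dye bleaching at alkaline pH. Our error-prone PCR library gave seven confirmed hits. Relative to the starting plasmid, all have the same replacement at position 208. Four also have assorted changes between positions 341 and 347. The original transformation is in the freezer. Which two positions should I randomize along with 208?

Position 208 has not yet earned a place. Its replacement may have filled the library before you screened, because a bottleneck can expand a trace variant in the plasmid preparation. Later PCR errors would make its carriers look unrelated, and the plasmid could still read as clean.

Spread the frozen transformation today on medium that only maintains the vector. Send four arbitrary colonies for sequencing without assaying them.

If the replacement turns up there, it is probably inherited background, and all three slots should provisionally go to other sites. Start with 341–347, since different substitutions gathering in one stretch are harder to explain by a single ancestor. If it does not turn up, keep 208 as a candidate, but remember that four colonies miss a variant at 20% frequency about two times in five.

Before committing the screen, make the 208 replacement and the clustered changes separately in a verified, single-colony parent. Compare bleaching with that parent in fresh transformants, adding the 208 replacement to any that fail alone. Randomize the positions that help, even if the order slips past Friday.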